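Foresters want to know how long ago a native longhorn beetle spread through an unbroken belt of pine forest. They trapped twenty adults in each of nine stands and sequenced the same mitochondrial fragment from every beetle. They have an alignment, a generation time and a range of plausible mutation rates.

Start with two beetles whose maternal ancestor lived t generations ago. Each lineage gains μLt mutations, where μ is the rate per site per generation and L is fragment length, so the pair differs by roughly 2μLt.

Traced backward, lineages either meet recently within their stand, giving a peak at zero, or wander until the range shrinks to its founders, giving an expansion peak. If several lineages pass through that founding without meeting, they can meet at an earlier expansion and produce a second nonzero peak.

Chance changes the heights of these peaks among stands. A single spatial expansion fit tends to settle on the dominant one, often without rejection, so τ can differ severalfold despite a shared history.

It follows that you should overlay fitted and observed curves for each stand, then inspect the pooled distribution. If two peaks recur, simulate one and two expansions, 1,000 times each, and compare the data with their 95% envelopes. Date each supported peak as mode/(2μL) generations. Old subdivision can mimic this pattern, so seek nuclear confirmation.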